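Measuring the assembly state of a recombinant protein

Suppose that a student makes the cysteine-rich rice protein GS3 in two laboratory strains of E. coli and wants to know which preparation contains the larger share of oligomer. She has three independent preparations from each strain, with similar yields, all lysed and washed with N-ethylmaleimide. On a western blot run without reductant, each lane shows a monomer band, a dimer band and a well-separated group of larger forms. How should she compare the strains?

She should quantify the non-reduced lanes directly. A non-reducing gel can conceal a difference when every sample runs entirely as oligomer, since every lane then scores 100%. Such samples are compared after identical partial reduction. Her lanes already contain resolved monomer, dimer and oligomer, so the measured share has room to rise or fall, and the ordinary procedure applies.

First, bring all six preparations to the same protein concentration in SDS sample buffer without reductant, and handle them alike. Load equal amounts on a 10% SDS-polyacrylamide gel beside a size marker. Alternating the strains across the gel keeps uneven transfer from favoring either one.

Second, transfer the whole gel, including the wells. The largest species barely migrate, and trimming the top would remove part of the quantity being measured. Probe the membrane and record an exposure in which no band saturates the detector.

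Third, divide each lane into monomer, dimer and oligomer regions, with the last extending from just above the dimer to the well. Use the same boundaries throughout, subtract local background, and calculate:

Oligomer fraction = oligomer / (monomer + dimer + oligomer).

Dividing by the lane total expresses the oligomer as a share of all the GS3 detected. The intensity of the upper bands alone would also reflect how much GS3 was loaded.

Finally, plot the three fractions for each strain and calculate the difference between the means, with its confidence interval. Each independent preparation counts as one replicate, however many times it is run.

She should report these values as the oligomer fractions of her thiol-blocked preparations and use them to judge whether one strain gives a larger share than the other.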